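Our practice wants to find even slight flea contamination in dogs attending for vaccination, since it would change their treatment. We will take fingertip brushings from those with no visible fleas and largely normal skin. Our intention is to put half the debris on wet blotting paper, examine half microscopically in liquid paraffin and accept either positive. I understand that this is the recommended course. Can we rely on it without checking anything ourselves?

You can count on paper giving more positives, mostly from lightly contaminated samples. Expect it to flag roughly nine in ten of the dogs positive on either half, against about half for the slide. More positives need not mean greater accuracy, however. Dissolved blood may make an overlooked fragment obvious, but bloody crusts may also supply some halos. Check this on your first series of dogs.

1. Brush the whole body vigorously with your fingertips over a clean surface. Remove hair, keep bloody crusts out and halve the debris.
2. Mount one half in liquid paraffin under a 22 × 22 mm coverslip and scan it at ×40. Have each test read without knowledge of the other's result.
3. Scatter the other half on folded white blotting paper measuring 37 × 100 mm.
4. While it is still dry, view it at ×40. Mark any remaining crusts and, separately, dark red particles that are round or comma-shaped. This is the step that lets you interpret a disagreement.
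5. Add three drops of sterile water and allow ten minutes' drying. Tap off the debris if necessary and look for reddish halos.
6. Match halos to marks. Those from the characteristic particles indicate flea dirt, those from crusts are false positives, and those from unmarked spots are inconclusive.
7. Whenever only the paper is positive, inspect the dog for scratched or bleeding skin.

Accepting either half is a sensible first thing to try, because either can be the only positive one. Dividing the debris also lowers each test's chance of meeting a trace, so don't assume that it outperforms one test on the whole sample.

If crusts account for the extra halos, discount those readings and remove crusts more carefully. If flea dirt accounts for them, go ahead with your either-positive rule.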